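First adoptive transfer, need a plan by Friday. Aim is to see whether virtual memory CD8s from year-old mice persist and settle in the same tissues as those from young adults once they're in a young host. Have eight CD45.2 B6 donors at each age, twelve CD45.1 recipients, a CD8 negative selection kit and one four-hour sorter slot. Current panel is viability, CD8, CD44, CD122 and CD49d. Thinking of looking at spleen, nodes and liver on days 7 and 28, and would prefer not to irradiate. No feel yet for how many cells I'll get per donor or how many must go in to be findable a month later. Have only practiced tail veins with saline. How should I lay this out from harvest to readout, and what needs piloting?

Add Ly49 (clone 14B11) to your panel. Your gate includes Ly49+ regulatory CD8s, which tend to peak around a year, so you risk transferring different mixtures at each age. This may not hold everywhere, so check in your pilot.

Skip irradiation, which would drive proliferation. I'd transfer 200,000 cells each into three recipients per age per timepoint. If persistence matters most, use all six at day 28.

1. Pilot one donor per age for yield and Ly49+ share. Expect roughly 100,000 to 300,000 sorted cells per young donor, often more from older ones, before Ly49 exclusion. Test day 7 recovery in two extra recipients if obtainable.

2. Practice injections with spare splenocytes. Retro-orbital delivery under anesthesia is easier, if approved.

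3. Check that your kit doesn't deplete CD44hi cells, as naive kits do. Pool spleens and nodes by age and enrich before your slot.

4. Sort live CD8+ CD44hi CD122hi CD49dlo Ly49-negative singlets into serum-containing medium. At 10,000 events per second, 100 million cells takes nearly three hours. Use nonblocking CD122 clone 5H4, and minimal anti-CD49d, which can affect homing.

5. Wash, recount and inject equal numbers in 150 microliters PBS into sex-matched hosts. If short, 100,000 is workable.

6. Harvest spleen, nodes and perfused liver, isolating liver leukocytes with Percoll. Add CD45.1, CD45.2, CD3, CD69 and counting beads, with an uninjected control for background.

Assuming about 10% engraftment, expect only a few hundred donor events per few million splenocytes, so acquire generously and run the entire node and liver samples.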